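The worm C. elegans has a cuticle so tough that people warm it in detergent and a protein-digesting enzyme to release its RNA. The yield looks fine, but the RNA can be in pieces, probably because nucleases keep working during the slow digestion.

My other reading was on Medicago roots, whose enzymes chop an applied chitin fragment into weaker ones within minutes, making the roots seem less sensitive than they are. Both procedures allow time for active material to alter the very thing under study.

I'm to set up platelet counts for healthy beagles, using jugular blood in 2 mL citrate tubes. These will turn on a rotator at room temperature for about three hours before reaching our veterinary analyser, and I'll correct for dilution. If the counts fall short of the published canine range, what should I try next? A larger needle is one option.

My plan also leaves living material unattended before measurement, when its original form can dwindle. Single platelets correspond to the intact RNA or chitin, and the rotator to the incubation, although my product would be clumps instead of fragments. I'd expect undercounting, which I might blame on the dogs or the draw.

In human blood, three hours of gentle rotation takes about 30% off a citrate count, roughly double the loss at rest, so mildly low results are probably normal. Rotated magnesium sulfate does about as badly, while EDTA holds steady. For dogs this is only a suspicion, and I can't borrow those figures. Before changing needles, I'll count paired rotated and upright tubes in duplicate at baseline, fifteen minutes and hourly. I'll accept only handling whose confidence interval for the change lies within ±4.5%, and count immediately until I know.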